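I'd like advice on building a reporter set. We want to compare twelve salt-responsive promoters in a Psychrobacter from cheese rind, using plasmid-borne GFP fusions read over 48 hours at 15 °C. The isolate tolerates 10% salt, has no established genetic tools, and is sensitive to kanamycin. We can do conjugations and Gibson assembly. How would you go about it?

All twelve constructs will rest on one backbone that this host has never been asked to keep. Conjugation only delivers DNA. Unless the cell can also duplicate it, no resistant colony develops, so one unsuitable origin could cost you the entire set.

The tempting choice, pBBR1MCS-2, carries that risk despite its wide host range. It fails in some Psychrobacter strains, probably through an inability to replicate, as adding a native replication region can fix it. It succeeds in at least one other, and the disagreement between laboratories is unexplained, so check your own isolate.

Request a native-replicon shuttle such as pPS-BR, confirming that its marker suits you. Introduce it empty by triparental mating and verify that purified transconjugants yield intact plasmid. Then grow them for 48 hours under assay conditions without antibiotic, and score the proportion of colonies still resistant. If retention is good, assemble your fusions in that vector.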